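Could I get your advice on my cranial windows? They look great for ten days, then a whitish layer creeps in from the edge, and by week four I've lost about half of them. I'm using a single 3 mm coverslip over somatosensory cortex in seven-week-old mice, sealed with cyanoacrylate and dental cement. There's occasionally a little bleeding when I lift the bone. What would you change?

I would switch to a stacked glass plug. A white layer advancing from the edge on that schedule is most likely bone regrowth, which is vigorous in young mice and has room to spread under a single coverslip. Bond two 3 mm coverslips to a 4 or 5 mm one with UV-curing optical adhesive. Fit the plug snugly, so it rests on the dura without blanching vessels, and cement the rim to dry skull scraped free of periosteum. If the experiment allows, also wait until ten to twelve weeks of age.

The other likely cause is dural thickening, which bleeding encourages. Drill intermittently with saline cooling, soak the flap for a few minutes, and lift only when it moves freely. Stop all oozing with saline-soaked gelatin sponge, and keep cyanoacrylate off the dura. Dexamethasone at about 2 mg/kg before surgery helps limit swelling, if your protocol permits.

To tell them apart, examine a failed window after euthanasia. Bone is hard and continuous with the skull, whereas fibrotic dura is pliable and peels away.

Try the plug in three or four mice and photograph them weekly, keeping imaging fields central. If clouding persists, a reinforced thinned-skull window is a reasonable fallback for superficial imaging, though you lose depth and resolution.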